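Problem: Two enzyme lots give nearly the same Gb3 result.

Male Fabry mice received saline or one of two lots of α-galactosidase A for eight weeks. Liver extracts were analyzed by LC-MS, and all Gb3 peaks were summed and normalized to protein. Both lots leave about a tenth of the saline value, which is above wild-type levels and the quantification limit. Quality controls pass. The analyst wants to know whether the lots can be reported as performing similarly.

Matching totals arise either because two preparations remove similar amounts of substrate or because a large, unresponsive pool hides their difference. The latter happens in Fabry mouse kidney, where Gb3 bearing one or two extra ceramide hydroxyls hardly changes with infused enzyme. Kidney comparisons therefore rest on the non-hydroxylated sum, with the two hydroxylated classes measured and listed separately.

These extracts come from liver, which in these mice essentially lacks the hydroxylated species. The deep fall from the saline value fits that expectation. Total Gb3 is the right endpoint, and there is no need to reacquire or subdivide the data.

Proceed with the ordinary comparison. Take the natural logarithm of each animal's total, calculate the difference between lot means and its confidence interval, and exponentiate to obtain a ratio of geometric means. Also state the percentage remaining for each lot, 100 × treated/saline. If the interval excludes differences large enough to matter, report that the lots perform similarly in liver at this dose. If it is wider, call the comparison inconclusive.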